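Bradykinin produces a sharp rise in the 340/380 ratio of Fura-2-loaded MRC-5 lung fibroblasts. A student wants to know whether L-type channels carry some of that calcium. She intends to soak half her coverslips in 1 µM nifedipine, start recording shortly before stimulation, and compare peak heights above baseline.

Let R₀ be the untreated resting ratio and P the peak. If pretreatment shifts the baseline by d, she measures P − R₀ − d. With P unchanged, a positive d looks like inhibition. Limited evidence suggests that 1 µM nifedipine can cause such rises in lung fibroblasts.

She should therefore first establish that 50 mM KCl, substituted for NaCl, evokes entry. Without that, L-type involvement is unlikely. Next she should measure R₀ for two minutes and follow d(t) = R(t) − R₀ throughout nifedipine's wash-in, before any bradykinin. Any rise beyond vehicle disqualifies the comparison, since even transients may deplete stores.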